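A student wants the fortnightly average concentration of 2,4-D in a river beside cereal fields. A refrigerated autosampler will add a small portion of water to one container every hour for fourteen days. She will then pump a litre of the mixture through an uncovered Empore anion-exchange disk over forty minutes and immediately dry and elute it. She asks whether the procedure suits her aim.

She should use the uncovered disk as planned.

**When would a protective membrane be advisable?**

A 0.2 µm polyethersulphone cover is the default for disks left immersed as passive samplers. Bare ones can start weakening after a week or thereabouts, judging by anecdotal laboratory evidence alone.

**Does her fortnight count as immersion?**

It does not, because the autosampler does the collecting. Her disk touches river water for only forty minutes.

**What should she do next?**

She should condition the disk and extract the mixed sample normally, with routine quality controls.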